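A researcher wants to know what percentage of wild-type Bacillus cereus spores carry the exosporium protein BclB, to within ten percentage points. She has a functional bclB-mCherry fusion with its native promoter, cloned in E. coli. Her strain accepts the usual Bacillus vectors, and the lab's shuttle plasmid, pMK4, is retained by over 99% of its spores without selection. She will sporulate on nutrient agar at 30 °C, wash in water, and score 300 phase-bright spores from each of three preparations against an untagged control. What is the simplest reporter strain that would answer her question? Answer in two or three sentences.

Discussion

The quantity sought is a fraction of wild-type spores, so the reporter must preserve which spores receive BclB. The quickest candidate is the existing fusion moved into pMK4. Plasmid loss could create false negatives, but retention above 99% limits that error to about one point, well inside the tolerance.

Detection and sampling also look adequate. The fusion is functional, aerobic growth on agar at 30 °C favours mCherry maturation, and the untagged control sets the autofluorescence threshold. Water washing is gentle on the exosporium. Scoring 900 spores gives a counting uncertainty of roughly three points at worst, and three preparations will expose substantial batch variation.

However, pMK4 also raises gene dosage, because it replicates at multiple copies per cell. A native promoter on every copy does not give native expression. Mother cells that would ordinarily make little or no BclB could make enough to label their spores, and extra promoters could titrate regulators. Excess protein might also assemble abnormally, while untagged BclB from the chromosome competes for incorporation. These effects could be tolerable when asking roughly where the protein goes, but here they act directly on the percentage being measured. A uniformly red population could mean either that every wild-type spore carries BclB or that overproduction has erased a natural difference, and neither the untagged control nor further counting would distinguish them. The bias is not certain, but it could readily exceed ten points. Tagging the resident gene removes the dosage change and the competition together.

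She should use her cloned fusion to replace chromosomal bclB with bclB-mCherry by allelic exchange, leaving one copy under its own promoter and no replicating plasmid. Although this takes longer than a pMK4 transformation, it is the simplest strain whose labelled fraction can reasonably stand for the wild type. Scored as she proposes, it is likely to deliver the accuracy she needs, provided the positive spores are clearly brighter than the untagged ones.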